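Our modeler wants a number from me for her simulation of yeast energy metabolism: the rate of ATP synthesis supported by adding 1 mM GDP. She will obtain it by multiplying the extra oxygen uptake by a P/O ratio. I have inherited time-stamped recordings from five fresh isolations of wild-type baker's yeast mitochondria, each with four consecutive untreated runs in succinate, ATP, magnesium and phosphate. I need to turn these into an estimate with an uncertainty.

The usual move is to average each isolation's four runs, but that could give her a rate that describes none of them. The first GDP increment from a fresh stock can be around five times the later ones, which then stay level for hours. Pooling one large and three small increments would double the sustained value, and her ATP flux would double with it. More isolations would not remove that bias.

I will sort the runs by time and subtract each baseline from its rate after GDP. First runs get their own column. Among runs begun at least 15–30 minutes later, I will look for two consecutive increments that agree within our repeatability and check that the last still matches. I will average that plateau within each isolation, then calculate the mean and standard error across isolations, flagging any that never settled.

She will get this as the sustained estimate, plus a separate initial estimate from first runs at matched times after isolation. The pattern has been described in only one laboratory and strain, so I will plot ours before relying on it. Neither value is established as the rate in living cells.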